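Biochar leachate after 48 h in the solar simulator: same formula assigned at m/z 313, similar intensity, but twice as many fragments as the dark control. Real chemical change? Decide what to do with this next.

Possibly, but I'd first suspect co-isolation. Biochar leachate usually has many ions at each nominal mass, and irradiation could change the neighbours at 313 while leaving the target alone. Check the existing spectra before repeating the exposure.

1. Compare the full scans across the isolation window, then assign formulas to the extra fragments. New neighbours, or fragments with more of any element than the precursor contains, point to co-isolation. Narrow the window or separate by LC. Even a symmetrical peak, especially one assigned as CHOS, can hide unresolved ions, so before discarding fragments that don't fit, match their mass differences from the precursor against losses containing P, Cl or F. Recurring matches are only suggestive, so reassign with those elements and check isotopologues or use higher resolution.
2. Compare collision energy, accumulation time, scan count and noise. If the extra fragments sit just below threshold in the control, the difference is probably sensitivity. Rerun both extracts alternately in triplicate, with a blank and matched precursor signal.
3. If the difference survives and the losses fit the formula, a changed isomer mixture is the likely explanation, since one formula can cover many structures. Run C18 LC-MS/MS at roughly 10, 20 and 40 eV on time-zero, dark and irradiated samples, comparing relative fragment intensities rather than counts.

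I'd call it real photochemical change if new chromatographic peaks or altered fragment ratios recur in three independent exposures against temperature-matched dark controls. Stronger carbon dioxide losses in negative mode would be consistent with more carboxyl groups. If you cannot isolate the target cleanly, report a change in the mixture at m/z 313 and base your argument on shifts in oxygen content and aromaticity across the whole spectrum.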